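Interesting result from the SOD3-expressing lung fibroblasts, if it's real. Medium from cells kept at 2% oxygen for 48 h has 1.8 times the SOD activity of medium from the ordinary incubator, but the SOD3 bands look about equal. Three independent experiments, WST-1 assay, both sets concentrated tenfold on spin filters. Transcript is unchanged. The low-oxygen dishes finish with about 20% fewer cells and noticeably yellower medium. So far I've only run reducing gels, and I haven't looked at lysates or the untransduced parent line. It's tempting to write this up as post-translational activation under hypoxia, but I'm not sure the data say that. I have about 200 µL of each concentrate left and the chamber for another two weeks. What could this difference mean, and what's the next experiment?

The data don't yet show activation. A blot can easily miss a 1.8-fold difference, and WST-1 isn't specific for SOD3. I'd consider these in order:

- There may be more SOD3, or SOD1 leaking from stressed cells. Blot for both against a dilution series, and check LDH release in fresh collections.
- Spent, acidic medium may slow the xanthine oxidase reaction, which reads as SOD activity. Concentrating doesn't exchange the buffer.
- More of the SOD3 may really be active, through copper loading or disulfide arrangement. A non-reducing gel of NEM-treated samples can reveal disulfide changes, but says nothing about copper.

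First, exchange 50 µL of each concentrate into the same buffer and assay serial dilutions, with blanks lacking xanthine oxidase. Quantify SOD3 in those same samples, ideally by ELISA. If the difference survives, immunodeplete SOD3 alongside an IgG control to see whether the extra activity goes with it.

Start another chamber run now with parent and transduced cells at both oxygen levels. Use extra medium with 25 mM HEPES, include an acidified normoxic control, count the cells and save lysates.

If activity per nanogram of SOD3 remains higher at matched pH after subtracting the parent background, you can report increased specific activity under hypoxia, with copper loading the first mechanism to pursue.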